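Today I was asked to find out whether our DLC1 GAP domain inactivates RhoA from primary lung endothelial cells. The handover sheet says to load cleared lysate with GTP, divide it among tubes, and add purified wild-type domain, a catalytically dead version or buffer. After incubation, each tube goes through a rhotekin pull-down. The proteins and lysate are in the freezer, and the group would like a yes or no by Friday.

Could the pull-down hide real activity? It can in intact endothelial cells, where DLC1 may suppress Rho at the basal membrane while the cellular total holds steady. There I would need to image that membrane. Here, though, the protein goes into cleared lysate. The reaction is well mixed, with no basal compartment, and the beads sample the same RhoA that the enzyme meets. The planned assay fits.

I will load with ordinary GTP, because GTPγS resists hydrolysis, and restore magnesium afterward. Each tube gets equal lysate, and the two proteins go in at matching concentrations. I will take several early time points, since the buffer tube will also lose RhoA-GTP through intrinsic hydrolysis and endogenous GAPs. A GDP-loaded aliquot will show background binding.

Then I will capture in the cold, blot, and divide bound RhoA by input RhoA. If wild type lowers that ratio faster than both controls in three independent runs, I will report that the domain inactivates endothelial RhoA in solution.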